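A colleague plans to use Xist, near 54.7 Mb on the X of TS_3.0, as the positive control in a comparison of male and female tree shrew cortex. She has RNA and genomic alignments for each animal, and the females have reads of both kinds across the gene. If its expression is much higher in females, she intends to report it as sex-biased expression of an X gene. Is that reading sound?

It is. An X label misleads when the underlying sequence exists only in males, as happens at about 4.54–6.14 Mb in this assembly, where the likely explanation is misassembled Y. Females have no DNA reads in that block, and a gene expressed from it would look like a male-biased X gene.

Xist lies far from there, and her females supply both DNA and RNA reads, so they carry and transcribe it. It is not male-only sequence. She should run her usual expression comparison and report high female expression as she proposes.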